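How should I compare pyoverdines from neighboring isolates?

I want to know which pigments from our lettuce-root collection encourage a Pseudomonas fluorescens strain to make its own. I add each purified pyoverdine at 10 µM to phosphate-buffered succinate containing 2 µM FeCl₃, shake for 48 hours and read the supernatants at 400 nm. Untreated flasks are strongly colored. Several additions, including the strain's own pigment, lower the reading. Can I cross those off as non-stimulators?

Keep them on your list, and repeat the screen with fresh ferrous sulfate. In neutral phosphate, 2 µM ferric chloride can leave cells iron-limited and producing heavily. Any pyoverdine they can use improves their iron supply, so even a true inducer may score below the control.

The same amount of fresh Fe(II) can keep production nearly off for two days of shaking. It does oxidize, but that does not make the salts interchangeable or mean you need a chelator. Against this low baseline, your apparent decrease could become an increase.

1. Make phosphate-buffered medium with 4 g/L succinic acid at pH 7, omitting iron. Use acid-washed glassware.
2. Add each pyoverdine now, so it is there to bind the iron before it precipitates. Use 0, 1 and 10 µM in replicate flasks.
3. Dissolve 27.8 mg FeSO₄·7H₂O in 100 mL water, pass it through a 0.2 µm filter and promptly add 2 mL per liter, giving 2 µM. Keep a parallel FeCl₃ set.
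4. Inoculate lightly and shake for two days at room temperature.
5. Read the supernatants at 400 nm in a 1 cm cuvette. Divide by 0.019 and subtract the dose to estimate net synthesis in µM.
6. Verify that undosed ferrous cultures grew but made almost no pigment. Support for these conditions is limited to one P. putida strain, so you may need to titrate to your own lowest repressing iron concentration.
7. Check that 1 µM iron alone represses too. Binding is one-to-one, so that much remains at your lowest dose, and induction there would argue against simple iron sequestration.

Finally, test directly whether your strain can use each foreign pyoverdine, since an unusable one induces through starvation. If possible, control for iron delivery with one that feeds a mutant lacking your strain's own pyoverdine receptor. A stronger response to the native pigment would fit receptor signaling without proving it.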